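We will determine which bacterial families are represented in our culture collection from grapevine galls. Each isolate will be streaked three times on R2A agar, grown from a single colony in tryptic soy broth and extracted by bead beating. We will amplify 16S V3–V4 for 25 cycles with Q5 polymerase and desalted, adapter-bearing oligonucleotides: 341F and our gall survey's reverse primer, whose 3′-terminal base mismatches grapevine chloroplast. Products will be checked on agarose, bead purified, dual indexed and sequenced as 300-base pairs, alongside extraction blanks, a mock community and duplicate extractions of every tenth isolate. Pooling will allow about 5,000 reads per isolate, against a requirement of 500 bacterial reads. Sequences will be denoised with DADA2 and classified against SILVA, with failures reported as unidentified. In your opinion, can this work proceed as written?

Sequencing will report whichever templates the primers amplify, so the reverse primer deserves the first look. Its discrimination against chloroplast rests on one mismatched base at the 3′ end. Q5 has a proofreading exonuclease that can remove that base, and ordinary desalted oligonucleotides have no phosphorothioate protection. In a gall extract, this could allow plastid sequences to swamp the bacterial reads, although findings on this effect vary between laboratories.

These templates, however, come from isolates streaked three times and then grown from single colonies in broth. Grapevine plastids do not multiply on those media, and any plant DNA carried from the gall will have been diluted to negligible levels. Losing discrimination therefore costs nothing. Proofreading may even help, by rescuing bacteria that happen to share the terminal mismatch, so protecting the primer or changing polymerase could narrow coverage without benefit.

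A family could also appear falsely through reagent DNA or transfer between wells, particularly if an isolate were a yeast or failed to lyse. A grown bacterial culture should supply vastly more template than that background, and bead beating deals with most tough cell walls. A sample lacking bacterial template would tend to give a weak band and reads resembling the blanks. The mock community checks amplification and classification, while reporting failures as unidentified avoids forcing a name onto them.

Read length and depth are also adequate. The amplicon is roughly 460 bases long, so paired 300-base reads leave enough overlap after moderate trimming. The planned depth is ten times the requirement, which allows for uneven pooling and filtering losses in samples dominated by one organism. Different 16S copies within a genome may yield several variants, but these should fall within one family. Although V3–V4 often cannot separate species, it generally resolves the rank requested here.

The work can proceed as written. The chloroplast mismatch will probably be ineffective, but there is good reason to be confident that it poses very little risk to a family-level inventory of purified cultures.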